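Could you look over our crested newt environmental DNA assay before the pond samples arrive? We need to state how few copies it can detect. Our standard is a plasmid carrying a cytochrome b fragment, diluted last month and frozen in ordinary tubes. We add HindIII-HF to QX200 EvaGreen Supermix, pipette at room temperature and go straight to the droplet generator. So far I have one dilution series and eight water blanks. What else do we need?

First establish that linear plasmid enters your droplets. HindIII-HF can leave it mostly supercoiled in this mix at room temperature, which may cause rain and undercounting. Evidence beyond one laboratory is lacking, so check it yourself.

1. Confirm that HindIII cuts once, away from the amplicon.
2. Assemble duplicate 22 µL reactions with 1× supermix, 5.5 U of enzyme and roughly 140 ng of plasmid. Allow 15 minutes, one at ambient temperature and one at 37 °C.
3. Run a gel including uncut plasmid and a digest in the enzyme's own buffer. Keep the condition that matches the latter's linear band, probably 37 °C, and apply it before generating droplets. Make sure it adds no blank positives.
4. Replace your standards, because weeks of dilute storage can cost most of the copies regardless of digestion. Remeasure the stock fluorometrically and use new dilutions within four days.
5. For each supermix lot, run about 60 blanks containing background DNA. Sort the n results in ascending order and take rank 0.95n + 0.5. Add 1.65 times the pooled standard deviation of low-concentration replicates to estimate your detection limit.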